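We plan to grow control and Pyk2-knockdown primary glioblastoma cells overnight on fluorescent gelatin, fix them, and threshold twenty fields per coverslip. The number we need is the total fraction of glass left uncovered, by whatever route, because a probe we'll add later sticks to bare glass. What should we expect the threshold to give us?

You have a deposited layer under mechanical load, and such things can shift unnoticed and mislead a measurement. In skin permeation tests, for example, microneedles that lift out make a drug seem unable to cross.

Here, Pyk2 knockdown can lead cells to rip the gelatin, probably through stronger traction, and the holes inflate estimates of digestion. That error requires you to attribute darkness to enzymes, however, and you only want uncovered area. Glass exposed by ripping belongs in your total.

Expect a usable estimate of coating loss, although either group could come out higher. Set one threshold between intact coating and bare glass, apply it throughout, and divide dark area by field area. You needn't sort the holes by origin.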